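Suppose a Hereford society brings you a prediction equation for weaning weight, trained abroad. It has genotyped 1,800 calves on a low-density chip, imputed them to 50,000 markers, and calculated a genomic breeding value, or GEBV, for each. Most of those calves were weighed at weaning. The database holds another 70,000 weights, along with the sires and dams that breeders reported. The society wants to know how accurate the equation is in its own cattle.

We answer by estimating the genetic correlation between GEBV and weight with bivariate REML. Now, what is the heritability of a GEBV? You will want to say one, since it only adds up marker effects. But our model judges inheritance by the reported pedigree. Some sires are wrong, and so are some imputed genotypes. The estimate can be near one, or it can be down around 0.4, so we let the data decide.

First, remove the records of any training animals. Keep the ungenotyped relatives and at least three generations of pedigree, from which you build the relationship matrix A.

Second, fit the GEBV by itself as mean plus animal plus residual. If its heritability is clearly below one, go back over parentage, sample identity and imputation.

Third, join that model to one for weight, with fixed effects such as contemporary group, an animal effect and a residual. Add maternal genetic and maternal permanent environmental effects if the data support them. The genetic covariance is G ⊗ A, where G is then an unstructured three-by-three matrix for direct, maternal and GEBV effects.

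Fourth, and this matters most, estimate both residual variances and their covariance, since our calves have both observations. Start from univariate variances and small covariances, putting at least 5% of the GEBV variance in its residual. Demand only that the matrices be positive definite.

Why bother? If half the GEBV variance is independent noise and you call it genetic, the correlation gets multiplied by about √0.5, and you lose around 30%. Leave out a positive residual covariance and you push it upward instead. That is algebra with little direct testing behind it, so run the constrained model too and look. Should the free GEBV residual converge to zero, you may fix it near zero and drop the covariance.

Fifth, calculate accuracy as cov(a,g)/√[var(a) × var(g)], with a the direct additive effect for weight and g that for GEBV. Give the society this figure, the GEBV heritability and their standard errors. Remember that free residuals cannot rescue bad data or an equation unsuited to these cattle.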